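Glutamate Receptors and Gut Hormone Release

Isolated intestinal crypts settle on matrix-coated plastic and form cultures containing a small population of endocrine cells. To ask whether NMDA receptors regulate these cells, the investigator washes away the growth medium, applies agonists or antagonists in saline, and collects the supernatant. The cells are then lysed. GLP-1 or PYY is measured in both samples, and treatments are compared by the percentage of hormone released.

Although magnesium is customarily omitted to unblock NMDA receptors, **it should be retained for adherent crypts**. Established cultures can detach rapidly without it, probably because calcium substitutes poorly in integrin binding. GLUTag cells tolerate omission and therefore give false reassurance.

Crypts lost in washing reduce the signal. Those lost during stimulation inflate percentage secretion, calculated from hormone amounts as 100 × supernatant / (supernatant + lysate). Losing half the lysate nearly doubles a low value.

1. Use a magnesium-containing saline for all washes and as the stimulation default. Combine, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂ and 10 HEPES, at pH 7.4. Supplement with 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine.

2. Before any reduction, run spare wells through the complete assay at 1.2, 0.6, 0.3 and 0.1 mM Mg²⁺. Count attached crypts in identical fields before and afterwards. Measure LDH leakage, basal secretion and the forskolin/IBMX response. Adopt the lowest concentration that performs like 1.2 mM.

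3. Interpret negative results cautiously. A neuronal estimate of the unblocked fraction is 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in mM and mV. At −60 mV, it gives about 7% at 1.2 mM and 22% at 0.3 mM.

4. If no reduction is tolerated, try modest KCl depolarization with matched controls, since KCl itself evokes secretion. Alternatively, omit magnesium in a tolerant line confirmed to express the receptor subunits and hormone. GLUTag cells suit GLP-1 but model PYY poorly.

5. Apply antagonists alone and with agonist plus glycine. Release may rise or fall, and the effect can depend on glycine, so pilot 10 and 300 µM. GluN1 knockdown checks specificity.

6. Inspect attachment in every run, centrifuge supernatants, and distrust increases accompanied by missing crypts or reduced total hormone.

The detachment warning comes from a single laboratory and is unquantified. These workarounds need local validation, and intact tissue or embedded organoids may be unaffected.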